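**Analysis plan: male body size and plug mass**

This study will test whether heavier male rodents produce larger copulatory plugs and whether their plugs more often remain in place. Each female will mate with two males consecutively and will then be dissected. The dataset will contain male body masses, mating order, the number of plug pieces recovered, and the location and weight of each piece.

Plug size will come from a separate single mating per male, following at least seven days of rest. We will not infer ownership from location, because a cleanly detached cervical piece can combine both ejaculates, leaving only part of the second behind it. Evidence for this is limited and comes from bank voles, so no correction factor will be applied.

Split or otherwise possibly mixed plugs will have both individual masses coded as missing, and their count will be reported. They will remain in retention analyses, with visual scores flagged as unconfirmed.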